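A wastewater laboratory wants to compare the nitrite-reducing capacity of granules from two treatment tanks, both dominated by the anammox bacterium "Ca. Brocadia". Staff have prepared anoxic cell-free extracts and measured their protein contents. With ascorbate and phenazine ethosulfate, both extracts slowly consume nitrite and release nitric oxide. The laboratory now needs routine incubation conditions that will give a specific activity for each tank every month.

Begin with a large headspace and no agitation. Headspace improves activity, probably by removing inhibitory NO, and it is tempting to assume that shaking will add to the benefit. In "Ca. Kuenenia" extracts, however, shaking has been observed to lower activity. Mixing may also be unnecessary, since dilute extract works over hours and NO should diffuse from a shallow layer in minutes. The observation is sparsely documented and unexplained, so it needs checking in a different organism.

1. Make an anoxic mixture of 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Lower pH or more than 2 mM ascorbate risks chemical reduction of nitrite.
2. Add extract to 20–40 µg protein per mL. Prepare controls lacking extract, ascorbate or mediator, all of which should be essentially inactive.
3. Add nitrite to 0.5 mM and seal 0.3 mL portions in anoxic 20 mL vials.
4. Let the vials stand undisturbed at 30 °C in darkness.
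5. On the first occasion, also shake a matched set of replicates with its own enzyme-free blanks. Keep volume, headspace and temperature identical.
6. Measure nitrite at several times over two to four hours. Adjust protein or duration until the decline is both clear and linear.
7. Subtract the appropriate blank rate. Specific activity in nkat/mg equals corrected consumption in µM/s divided by protein in mg/mL.
8. Retain static incubation unless the shaken set is reproducibly faster, and use the same conditions for both tanks. Repeat the comparison if the liquid is made deeper or the reaction much faster.

Validate the assay with ¹⁵N-nitrite under helium and GC-MS. Moles of nitrite lost should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, and ammonium formation should be negligible. The resulting activities describe capacity with artificial donors and do not establish rates inside the tanks.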